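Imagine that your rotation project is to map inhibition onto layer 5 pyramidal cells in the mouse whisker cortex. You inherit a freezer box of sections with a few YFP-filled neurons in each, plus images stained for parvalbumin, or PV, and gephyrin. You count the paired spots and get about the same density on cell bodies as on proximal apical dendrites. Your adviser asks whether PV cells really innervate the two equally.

Before answering, restain and define a synapse by its receptors. Look for a PV bouton that touches your cell, contains synapsin, and lies within 0.15 µm, edge to edge in 3D, of GABA-A α1 on that cell's membrane. Count it whether or not it has gephyrin.

Why go to the trouble? On dendrites, gephyrin reveals about nine PV synapses in ten. On the soma, it reveals only seven or eight. Your apparent tie could therefore hide a real somatic preference, and counting more cells would only make you surer of the wrong answer.

Now, don't simply multiply by my numbers. They rest on few animals, and cells differ. Don't assume α1 catches everything, either. Find some synapses independently, preferably by electron microscopy, and ask what fraction you detected on somata and what fraction on dendrites. Slide the receptor image out of register to estimate accidental matches, subtract those, and divide each count by its own detection fraction. Then show your adviser both the total contacts and the confirmed ones.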